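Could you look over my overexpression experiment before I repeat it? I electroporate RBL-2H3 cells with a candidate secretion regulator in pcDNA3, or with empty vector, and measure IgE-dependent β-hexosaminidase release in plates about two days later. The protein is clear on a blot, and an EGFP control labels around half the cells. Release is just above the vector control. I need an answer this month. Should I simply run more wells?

Enrich the transfectants first. Your untransfected cells also release enzyme, hiding roughly half of any effect, and extra wells only measure that diluted difference more precisely. Your vector carries neomycin resistance, and a single day in G418 can make the population nearly 90% positive. You do not have to wait for stable lines.

Prepare at least twice your normal cell number. Per cuvette, pulse about 6 million cells in 600 µl DMEM with 25–50 µg plasmid, starting at 250 V and 950 µF. Rest them in complete medium for 24 hours, then add 0.6 mg/ml G418 until hour 48. Treat the empty vector exactly alike.

Wash, replate matched numbers of living cells, sensitize and challenge. Report supernatant activity as a fraction of supernatant plus lysate activity. Selected controls should respond to antigen, with spontaneous release typically under 3%. Run Munc13-4 as a known enhancer.

This has not been widely validated, so compare selected and unselected cells by flow cytometry using an EGFP plasmid with the same resistance. Adjust the dose if needed.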